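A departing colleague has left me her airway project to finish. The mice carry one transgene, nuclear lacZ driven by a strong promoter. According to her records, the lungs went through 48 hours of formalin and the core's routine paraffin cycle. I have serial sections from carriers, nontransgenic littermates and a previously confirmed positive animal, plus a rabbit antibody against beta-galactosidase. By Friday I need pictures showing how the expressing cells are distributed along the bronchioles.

Before committing two days, I should ask whether anything could be seen without staining. That possibility arises when cells are loaded with a fluorescent protein such as mScarlet or TagGFP2. Enough may outlast embedding to show on a dewaxed, rehydrated, DAPI-mounted slide, and heat retrieval could ruin it. Not every lab finds this, so I would test it against an immunostained serial section.

Here the transgene is lacZ. Beta-galactosidase is an enzyme with no visible fluorescence of its own, however much the cells make. The ordinary antibody route is the right one, and I will start today.

First, I will pull slides from the carriers, a littermate and the confirmed positive, with a spare carrier slide for omitting the primary. I will melt the wax, clear it in xylene and work down the ethanol series to water.

Next comes heat retrieval in the buffer specified on the antibody sheet, since two days of formalin may have masked the epitopes. Once the slides have cooled, I will rinse them, permeabilize for ten minutes in 0.1% Triton X-100 and block with 5% goat serum for an hour. The primary then goes on at its recommended dilution and stays overnight in a humid box in the cold room.

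Tomorrow I will do three PBS washes, an hour in fluorescent goat anti-rabbit away from light, and three more washes. Then I can coverslip with DAPI antifade.

At the microscope, I will set an unsaturated exposure on the confirmed positive and hold it throughout. True signal should sit over nuclei and be missing from both negative controls. If the positive is blank, I will troubleshoot the stain before interpreting anything. Otherwise, I will photograph bronchioles from each carrier and assemble Friday's figure.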